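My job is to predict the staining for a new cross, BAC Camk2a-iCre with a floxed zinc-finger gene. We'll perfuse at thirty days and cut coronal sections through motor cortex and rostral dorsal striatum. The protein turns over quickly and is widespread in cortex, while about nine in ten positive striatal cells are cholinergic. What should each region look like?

I'm being asked about a minority population, using a driver known for what it does to the majority. A few extra recombined cells vanish in a densely labeled field, and they stay recombined long after the driver switches off. I can't assume that unmentioned means untouched.

Cholinergic cells, at under 2% of striatal neurons, are just such a group. Predicting depleted cortex and normal striatum would badly understate the deletion.

This particular line hits roughly 80% of them. Assuming that other positive cells are spared, the fraction remaining is 1 − 0.9 × 0.8, or 0.28. So I'll predict heavy loss in both regions, allowing that an efficient locus could push striatal loss to 80–90%. I'll check the recombined fraction in a reporter cross stained for choline acetyltransferase, then count protein-positive and cholinergic cells separately against Cre-negative littermates, to see whether the interneurons survive.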